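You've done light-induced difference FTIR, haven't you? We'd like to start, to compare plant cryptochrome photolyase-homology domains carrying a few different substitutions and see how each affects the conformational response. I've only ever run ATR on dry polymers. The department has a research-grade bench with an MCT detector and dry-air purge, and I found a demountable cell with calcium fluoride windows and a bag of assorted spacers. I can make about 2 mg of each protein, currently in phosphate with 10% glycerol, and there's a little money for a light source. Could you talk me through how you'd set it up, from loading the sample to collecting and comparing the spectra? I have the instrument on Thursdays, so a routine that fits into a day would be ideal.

I haven't run it myself, but I'd use a thin solution sample in your calcium fluoride cell, and your bench is well suited. Buy a 450 nm LED with a triggerable driver, giving roughly 10 to 20 mW/cm² at the sample. Add a coated germanium filter before the sample to block the alignment laser, which the flavin radical absorbs, and shield the detector from the LED.

On Wednesday, exchange into 20 to 50 mM phosphate with about 100 mM salt at your usual pH. Lower the glycerol if the protein tolerates it, then concentrate towards 1 mM, trying wild type first. Your 2 mg should give 20 to 30 µL. If it precipitates, gently dry a more dilute, low-salt sample into a film and rehydrate it.

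On Thursday, cool the detector and load about 2 µL under dim light, using a 6 µm spacer, or none if yours are too thick. Seal with grease and aim for an absorbance of 0.8 to 1.0 near 1650 cm⁻¹, where water and amide I overlap. Allow 30 minutes to settle, ideally thermostatted at 10 °C.

At 4 cm⁻¹ resolution, collect pairs of 256-scan dark spectra until their difference is flat to better than 0.0001. Take a fresh background, illuminate for about 10 seconds, and collect several successive blocks. Plant cryptochromes can recover very slowly in sealed cells because reoxidation needs oxygen, so average fresh loadings unless the signal fully recovers. Wild type and one variant, with three loadings each, make a realistic day.

Scale the light-minus-dark spectra to the oxidised flavin bleach near 1545 cm⁻¹, cross-checking other flavin bands because amide II overlaps it. Then compare amide I at 1620 to 1695 cm⁻¹, trusting only differences larger than the scatter between loadings. Check radical formation by UV-visible spectroscopy too, so poor photoreduction isn't mistaken for lost movement. Keep any ATP and reductant identical across samples, since both affect the radical yield.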